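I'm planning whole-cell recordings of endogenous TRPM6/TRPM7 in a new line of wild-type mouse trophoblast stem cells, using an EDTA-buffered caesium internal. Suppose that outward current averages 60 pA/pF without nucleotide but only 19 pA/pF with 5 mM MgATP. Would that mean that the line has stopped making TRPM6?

Such readings arise because native TRPM6 only partly protects against MgATP, raising the IC50 from 1.5 to about 3.2 mM. The insensitivity of heteromers overexpressed in HEK 293 cells is the wrong benchmark. Assuming complete block at saturation, the fraction left is 1 / (1 + ([MgATP]/3.2)^1.8), or about 30% at 5 mM with 2.7 mM EDTA. Cells lacking TRPM6 keep nearer 10%, so your numbers would fit normal wild-type behaviour. Interleave 0 and 5 mM calculated MgATP in that buffer, reading +80 mV at 400 seconds, and fit your own curve if you land far from 30%.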